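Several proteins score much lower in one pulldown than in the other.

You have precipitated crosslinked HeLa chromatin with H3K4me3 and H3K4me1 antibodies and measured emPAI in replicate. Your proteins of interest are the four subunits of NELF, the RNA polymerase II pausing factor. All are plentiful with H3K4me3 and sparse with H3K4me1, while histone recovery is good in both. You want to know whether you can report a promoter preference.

Yes, the usual reading applies. Comparing these pulldowns goes wrong for Polycomb proteins because recovery reflects all the chromatin they occupy. They spread around repressed promoters where both marks are similarly low, producing near ties and, for PRC2, false enhancer calls.

NELF is not part of either Polycomb complex. It concentrates with paused polymerase just downstream of active transcription start sites, where H3K4me3 is abundant. A large difference between the pulldowns is therefore expected, and good histone recovery argues against a failed H3K4me1 precipitation.

Average emPAI across the replicates and confirm that each subunit is at least fivefold above your control pulldown. Assign the class from the higher score, which here gives a promoter call, and record the H3K4me3/H3K4me1 ratio next to it. If you routinely validate against ChIP-seq, correlate the binned NELF signal with each mark as usual.

These calls need no warning flag or adjustment. Describe the result as a preference for promoters, which leaves room for some binding elsewhere.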